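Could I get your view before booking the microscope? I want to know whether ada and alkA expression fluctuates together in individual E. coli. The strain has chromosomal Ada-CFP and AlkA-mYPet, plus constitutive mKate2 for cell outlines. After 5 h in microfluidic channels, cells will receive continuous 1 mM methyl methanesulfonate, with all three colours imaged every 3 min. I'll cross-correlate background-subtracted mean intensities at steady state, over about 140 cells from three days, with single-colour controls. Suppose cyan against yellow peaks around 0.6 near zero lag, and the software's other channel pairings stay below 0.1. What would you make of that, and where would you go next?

A peak of 0.6 near zero lag suggests that the two genes fluctuate together, which makes sense because methylated Ada activates both promoters. A cell with more active Ada should make more of both proteins at about the same time.

What could undo that is something moving all the fluorescence in a cell at once, such as lamp drift, focus, changes in medium or growth-dependent dilution. But mKate2 sits in the same cells, is imaged through the same optics and is diluted by the same growth. If those effects were strong enough to generate 0.6, cyan against red and yellow against red should be clearly correlated too, and yours are below 0.1. Slower maturation of mKate2 could shift or broaden a growth-related peak, but would hardly erase it, and wouldn't hide optical fluctuations at all. Your single-colour controls cover bleed-through between cyan and yellow.

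I'd plot all three cross-correlations together, show each day separately, and get intervals by resampling whole cells. I wouldn't infer an order of activation from a lag of a frame or two, since the fluorophores mature at different rates. Next, I'd weaken the Ada-binding site at the alkA promoter, or swap in a constitutive promoter of similar strength, and ask whether the correlation falls.

The straightforward reading holds: ada and alkA expression fluctuates together, consistent with shared control by Ada. Go ahead and book the microscope.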